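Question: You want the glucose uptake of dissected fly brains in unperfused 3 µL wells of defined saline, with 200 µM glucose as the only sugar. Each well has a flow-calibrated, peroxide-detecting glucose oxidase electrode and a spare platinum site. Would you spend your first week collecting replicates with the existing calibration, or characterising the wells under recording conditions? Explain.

Model answer: Competition from trehalose, the main sugar in insect blood, is irrelevant because this saline contains none. More important, the sensor reports a product of its own chemistry in a tiny volume with no outflow. Such a product can build up, so that the signal lags far behind the substrate. Retained peroxide would make glucose seem plentiful and the brains sluggish, and every replicate would share the bias.

I would characterise the wells first. Peroxide defeats direct calibration in some spheroid drops and hardly affects others, so these wells need their own test. I would coat the spare sites with enzyme-free hydrogel and include wells without brains. Small enzyme-free currents and correct blank readings, allowing for evaporation, would justify the existing calibration.

A substantial peroxide signal would call for a two-species model. I would record for hours, fit two exponentials to the evaporation-corrected current, and identify peroxide's from a separate clearance measurement. The other rate constant, less the enzyme's contribution, estimates the brain's.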